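Measuring a drug in separate layers of a rat's eye requires a clean dissection. Brief formalin fixation firms the layers, but looks certain to leach the drug. For the few drugs tested, pigmented eyes lose surprisingly little, for reasons still unknown.

Spiders shelved for years in strong ethanol seem equally unpromising as sources of RNA. They can still supply thousands of coding sequences, probably because removing water slows breakdown. Both treatments end life while leaving something measurable.

**Exercise**

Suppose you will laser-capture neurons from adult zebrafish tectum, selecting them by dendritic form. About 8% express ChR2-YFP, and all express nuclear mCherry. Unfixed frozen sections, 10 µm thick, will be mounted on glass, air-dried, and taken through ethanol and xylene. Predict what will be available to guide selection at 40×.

**Solution**

A destructive preparation stands between label and observer, which invites us to underestimate how much retained material stays detectable. The solvents correspond to the preservatives, and YFP to the drug or RNA, although no common mechanism is implied. Answering "nuclei at most" would give up selection by shape without a test.

Expect somata and dendrites, provisionally. YFP fused to the multipass protein ChR2 outlines both after this processing in mouse dentate gyrus, probably because anchoring prevents leakage. To settle it for fish, air-dry an unfixed positive section for five minutes, immerse it for 30 seconds each in 75%, 95% and 100% ethanol, and finish with one minute in xylene. Proceed if individual dendrites are traceable.

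Do not extend the prediction to soluble reporters, which vanish on air-drying. Reserve tdTomato or EGFP for jobs needing only somata, and pilot them in freshly embedded tissue, with sections frozen until rapid dehydration.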